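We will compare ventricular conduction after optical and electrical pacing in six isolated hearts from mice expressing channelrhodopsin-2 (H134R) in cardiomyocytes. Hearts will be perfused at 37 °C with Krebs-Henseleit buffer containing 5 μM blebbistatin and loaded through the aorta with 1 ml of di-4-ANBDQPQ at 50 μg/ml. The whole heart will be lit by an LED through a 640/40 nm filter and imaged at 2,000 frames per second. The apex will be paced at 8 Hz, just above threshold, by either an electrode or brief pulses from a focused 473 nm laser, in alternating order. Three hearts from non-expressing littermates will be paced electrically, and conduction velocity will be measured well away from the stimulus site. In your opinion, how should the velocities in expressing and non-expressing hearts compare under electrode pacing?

If this comparison gave a misleading answer, the likeliest hidden route would be something acting only on expressing hearts throughout imaging. The dye excitation light is the natural candidate. If it opened channelrhodopsin, a standing inward current would depolarise the myocytes and alter sodium channel availability. Alternating optical and electrical pacing would not reveal this, because both would be affected, and the littermates would look normal.

That would require appreciable absorption by the channel. Channelrhodopsin-2 (H134R) responds maximally near 470 nm, and its sensitivity has fallen to very little by about 570 to 580 nm. The filter passes roughly 620 to 660 nm, where activation is lower than the peak by several orders of magnitude, and a red LED supplies almost no blue light to leak through. Shifting velocity measurably would take a sustained depolarisation of several millivolts, which ordinary imaging intensities in this band should not approach. The concern would be real with a blue- or green-excited dye, but di-4-ANBDQPQ avoids it.

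A second possibility is carryover from the laser runs, which the littermates never receive. The channel closes within tens of milliseconds, however, so no current persists into an electrode run. Blue light can also inactivate blebbistatin and cause local damage, but brief, near-threshold pulses confined to the apex deliver a small dose, perfusion replaces the drug, and velocity is measured elsewhere. Without blue light, the channel carries negligible current and should leave sodium current and cell coupling essentially unchanged.

Under electrode pacing at 8 Hz, expressing and non-expressing hearts should therefore conduct at essentially the same velocity, roughly 0.3 to 0.7 m/s depending on direction relative to the fibres. Any small difference is more likely to reflect variation between hearts than activation by the imaging light.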